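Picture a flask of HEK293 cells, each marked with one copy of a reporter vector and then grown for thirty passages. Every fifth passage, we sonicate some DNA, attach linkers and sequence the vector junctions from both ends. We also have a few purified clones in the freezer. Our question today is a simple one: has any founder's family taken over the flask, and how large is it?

You might start by demanding 95% BLAT identity. But remember that a clone's reads all cover the same neighborhood. If that neighborhood differs from the reference, they can fail together, and your winner disappears without an error message. Most clones escape this, and the evidence is from a single line, so you have to check yours.

Ask instead whether the placement is confident and the junction intact. Run BWA-MEM without an identity cutoff. Require the first three genomic bases to match, 60 bases to align, and high mapping quality in repeats. Report ambiguous hits apart, and merge positions within about seven bases.

Now, what do we count? Shear lengths run out, so a clone filling three quarters of the flask can look like half, even after correction. Put a random tag, a UMI, in the linker, and divide each site's distinct tags by the total across sites. Even raw reads can come closer for big clones, despite PCR bias.

Finally, thaw those clones. Confirm that each appears, dilute one into polyclonal DNA up through 75% and 100%, and keep the settings with the lowest mean squared error.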